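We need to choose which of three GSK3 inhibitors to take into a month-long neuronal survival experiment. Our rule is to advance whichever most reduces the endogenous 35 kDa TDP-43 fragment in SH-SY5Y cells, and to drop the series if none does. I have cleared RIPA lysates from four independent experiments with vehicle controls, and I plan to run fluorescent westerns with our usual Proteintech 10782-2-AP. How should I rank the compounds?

A quick ranking could wrongly discard all three compounds. Your antibody can detect full-length TDP-43 yet miss the scarce fragment, despite an overlapping immunogen, concealing reductions of over half. Probe with Abcam ab57105 at 1:1,000 and an anti-mouse secondary. Experience differs between laboratories, so first try both antibodies on spare vehicle lysate and confirm that less than half the fragment signal would still be measurable. Then rank by fragment/loading control relative to vehicle, using unsaturated, background-subtracted bands, and check that fragment/full-length agrees before advancing a compound.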